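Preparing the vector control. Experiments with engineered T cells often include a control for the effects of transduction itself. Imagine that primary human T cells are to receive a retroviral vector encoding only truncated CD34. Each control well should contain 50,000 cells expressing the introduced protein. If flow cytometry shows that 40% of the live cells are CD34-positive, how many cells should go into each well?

Divide the required number of positive cells by the CD34-positive fraction. Here, 50,000 ÷ 0.40 gives 125,000 live cells per well. The fraction should come from live single cells, with the positive gate set against untransduced cells from the same donor.

More evidence is needed when CD34 serves as a proxy for a second protein. In retrovirally transduced primary human T cells, one chimeric antigen receptor (CAR) joined to CD34 through P2A is poorly expressed even though the marker is readily detected. Matching such a culture to another by CD34 would disguise an expression failure as a difference in design. Comparisons between receptors therefore call for a look at each CAR protein, for instance by anti-CD3ζ western blot.

This control vector encodes no CAR. The antibody binds the only protein introduced, so the stain directly measures what is being counted, and nothing is inferred about a partner. A CD3ζ blot would show only the cells' native chain and add nothing to the count. Accept the stain and dispense 125,000 live cells into each control well.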